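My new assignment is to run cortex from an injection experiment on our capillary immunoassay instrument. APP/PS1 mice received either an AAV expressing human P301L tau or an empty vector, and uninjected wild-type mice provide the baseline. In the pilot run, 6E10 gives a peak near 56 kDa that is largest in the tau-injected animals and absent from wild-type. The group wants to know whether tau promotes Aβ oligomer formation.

None of these groups has human tau without human APP. Such brain lysate can give a roughly 55 kDa band on 6E10 blots, possibly by cross-reaction, so adding tau might itself add my peak. The evidence is thin and comes from conventional blots, so I will test it here. I need wild-type mice given the same tau vector, matched for age, region and extraction, with at least as much human tau by immunoassay. If they show the peak, I will exclude it from Aβ totals until it is identified, without subtracting their signal.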